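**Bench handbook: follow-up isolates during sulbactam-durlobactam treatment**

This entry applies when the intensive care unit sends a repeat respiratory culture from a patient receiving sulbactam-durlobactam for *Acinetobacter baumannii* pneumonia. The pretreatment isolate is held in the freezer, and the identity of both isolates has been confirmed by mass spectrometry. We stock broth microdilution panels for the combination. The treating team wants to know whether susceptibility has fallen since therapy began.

1. Confirm the species and use the usual broth panel. Agar dilution is needed when looking for acquired durlobactam resistance in *Mycobacterium abscessus*, where PonA1 loss can raise the agar MIC more than sixteenfold with little or no movement in broth. These isolates are *A. baumannii*, for which broth microdilution is the reference method for this combination.
2. Test the stored and new isolates together, so that day-to-day variation does not resemble a change.
3. Use cation-adjusted Mueller-Hinton broth with twofold sulbactam dilutions and durlobactam fixed at 4 mg/L. Incubate at 35 °C for 20–24 hours, because the breakpoints assume standard conditions.
4. Check the growth well and the recommended quality control strain, since a failed control invalidates the run.
5. Divide the new MIC by the pretreatment MIC. A twofold difference is ordinary assay variation. Repeat any rise of fourfold or more to confirm it.
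6. Report the category using current breakpoints. If the MIC is unchanged, report no detectable loss of susceptibility. No agar confirmation is required.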